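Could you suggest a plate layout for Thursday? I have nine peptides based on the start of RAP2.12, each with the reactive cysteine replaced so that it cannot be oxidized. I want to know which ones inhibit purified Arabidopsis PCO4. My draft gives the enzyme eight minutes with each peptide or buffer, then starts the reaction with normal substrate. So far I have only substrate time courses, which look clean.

Change the order for your main screen: mix each candidate with substrate, then add enzyme. Time alone with an unreactive mimic can speed PCO4 up several-fold, enough to make an inhibitor appear to activate. Your buffer wells cannot correct for that, since their enzyme never meets a mimic.

Use half the plate for simultaneous addition and half for your eight-minute version, each with its own vehicle controls. Divide candidate initial rates by the corresponding vehicle rate. Pick inhibitors from the simultaneous half, requiring a ratio below one by more than control scatter.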